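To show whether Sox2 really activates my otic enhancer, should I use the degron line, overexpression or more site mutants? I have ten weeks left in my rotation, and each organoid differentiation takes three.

Use the degron line, provided it is already made and differentiates well. Acute depletion tests whether the enhancer needs endogenous Sox2 before the cells change identity. Overexpression can alter fate and force binding, while more site mutants won't tell you which Sox protein is responsible.

Plan on two rounds, with overlapping batches so you get three independent differentiations. Start this week, add batches in weeks two and three, and keep weeks six to eight for a repeat. Use spare cells now to confirm degradation, then check it in organoids, where penetration may be slower.

Add ligand once otic vesicles have formed and the enhancer is active. Typical doses are 100 to 500 nM for dTAG or 1 µM 5-Ph-IAA for AID2. Collect at about 0, 6 and 24 hours, with vehicle and ligand-treated untagged controls. Measure reporter RNA or the target's intronic RNA, because GFP protein lingers, and check Pax2 or Pax8 to confirm otic identity.

A drop within six hours, together with Sox2 binding by CUT&RUN, is good evidence that the enhancer needs Sox2 directly. If you already have a site mutant reporter, include it, as it should respond less. No change could mean that Sox9 or Sox10 compensates.

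Expression would also drop if Sox2 worked by blocking a repressor, so write "required for activity". If you have a candidate repressor, a test for after the rotation is whether mutating its sites restores the Sox site mutant's activity.

If the degron fails, cotransfect Sox2 with wild-type and mutant luciferase reporters in a cell line. That takes about a week, though it shows only that Sox2 can raise the enhancer's activity.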